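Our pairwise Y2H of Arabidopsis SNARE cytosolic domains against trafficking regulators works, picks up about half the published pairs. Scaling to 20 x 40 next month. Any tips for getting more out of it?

Recovering half the published pairs is good for Y2H, so keep your basic assay. The biggest gain will come from testing both orientations, since many pairs work only one way round.

Before cloning the whole set, also try a few missed pairs with full-length SNAREs, fusing GAL4 to the N terminus and keeping the native stop. Tail-anchored proteins can work in GAL4 Y2H, and removing the anchor can erase a signal, since it may form the binding site or position the partners. This may not hold for your SNAREs, so compare both forms, with an unrelated tail-anchored protein from the same membrane as a stickiness control. If pairs are rescued, include both forms in the array.

For the 1,600 basic combinations, I'd switch to mating if you haven't already. Put baits and preys into opposite mating types, such as Y2HGold and Y187, and mate in 96 format overnight on YPDA. Select diploids on -Leu/-Trp for two days, then pin onto -Leu/-Trp/-His, the same with 3-AT, and -Leu/-Trp/-His/-Ade. Photograph on days three, five and seven, and run the array twice independently.

- Test every bait against empty prey first, using 0, 1, 3, 10 and 25 mM 3-AT. Screen each at the lowest dose that suppresses its background, as one blanket dose loses weak pairs.
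- Add open versions of key Qa-SNAREs, using linker mutants or the SNARE motif alone, because the Habc domain can fold back and mask binding sites. Keep the whole cytosolic domain too, since some partners prefer it.
- Try GAL4 at the C terminus of anchorless syntaxins when testing SM proteins such as KEULE/SEC11, which can need a free syntaxin N terminus.
- If you have Rabs, include GTP-locked and GDP-biased forms with the prenylation cysteines removed. Split large tethering subunits into domains.
- Put a strong pair, a weak pair and empty vectors on every plate. An unrelated coiled-coil protein is a useful extra control, because SNARE motifs are sticky.

Blot any construct that gives no hits at all before counting its results as negatives, and retest positives from fresh transformants as tenfold dilution spots. Close paralogues that behave differently are often the most interesting result, provided both are expressed.

Some regulators need their native membrane or an assembled SNARE complex and will stay negative here. For those you care about, use split-ubiquitin with full-length SNAREs, or co-IP from Nicotiana benthamiana.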